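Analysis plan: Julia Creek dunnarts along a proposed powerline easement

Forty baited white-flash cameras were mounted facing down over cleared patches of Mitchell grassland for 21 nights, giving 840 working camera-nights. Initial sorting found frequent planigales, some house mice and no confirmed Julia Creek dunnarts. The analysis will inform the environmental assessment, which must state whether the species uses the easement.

A quick report would declare dunnarts absent or scarce because even the smaller planigales were photographed. That confuses functioning equipment with a target that approaches it. This setup can detect resident Julia Creek dunnarts roughly a tenth as often per night as box traps do.

**Reference rates.** All inference will rest on this species' detection rate at occupied sites. The supporting evidence is narrow and other groups' results are mixed, so we will verify it by alternating our cameras with Elliott traps on occupied grids, withdrawing camera bait during trapping. For each method, p will equal independent detections divided by working trap-nights, with camera events separated by ten minutes.

**Primary calculation.** We will compute the chance of any detection as P = 1 − (1 − p)^n. A provisional rate of one event per 2,000 camera-nights gives our survey only about one chance in three. Effort for probability C is ln(1 − C)/ln(1 − p), so 99% would require around 9,000 camera-nights or 900 box-trap-nights.

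**Uncertainty.** We will repeat the calculation using the 95% Poisson limits of each reference count, and separately with ambiguous images accepted. Recaptures, patchiness and lower density on the easement would make P optimistic.

**Interference.** We will tabulate triggers and captures of other animals. Limited observations suggest that cameras may become the better option when plague rats saturate box traps.

**Reporting.** P will appear beside every non-detection. Unless local calibration shows it to be high, the assessment will describe the survey as inconclusive about both presence and abundance.

**Follow-up.** Subject to calibration and rat numbers, we will recommend 100 box traps at 50 m spacing, baited with peanut butter and bacon, for seven nights in the cool, dry season. Trapping will cover several sites and sessions because a single session can miss an occupied grid.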